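An enzymologist would naturally assume that if an enzyme reduces phosphate staining on a peptide array, while buffer doesn't, it has removed phosphate. Yet a catalytically dead enzyme can also reduce staining, for reasons still unknown. Adding material can change a readout without the activity that the material was chosen for.

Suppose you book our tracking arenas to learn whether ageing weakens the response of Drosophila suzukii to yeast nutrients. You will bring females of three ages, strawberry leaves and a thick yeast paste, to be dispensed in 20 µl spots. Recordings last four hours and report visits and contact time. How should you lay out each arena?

Your treatment also has a physical presence besides its intended activity, and a control lacking both will confuse the two. The spot of paste corresponds to the added protein, its nutrients to catalysis, and a water droplet to buffer. These flies spend much longer on non-nutritive agar than on water, so old females indifferent to nutrients could still appear to seek them.

Killing the yeast won't give you the equivalent of a dead enzyme, because dead yeast is still food. We recommend placing 20 µl of plain agar on the leaflet opposite the paste. Start at 1–2%, and check that it stays raised for four hours. Randomise sides and provide drinking water elsewhere. At every age, run additional arenas with agar against water, since interest in the blank may change too, and compare ages by their yeast-to-agar ratios.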